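Five to seven bases are enough to make a splicing motif, I read today, so a "neutral" control insert can easily contain one. If it suppresses a splice site, true suppressors tested against it seem inactive. More generally, a control's own effect comes off every estimate based on it.

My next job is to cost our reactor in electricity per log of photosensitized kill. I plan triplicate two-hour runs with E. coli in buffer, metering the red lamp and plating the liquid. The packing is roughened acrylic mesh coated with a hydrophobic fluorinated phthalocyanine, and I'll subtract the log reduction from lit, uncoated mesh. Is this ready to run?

Everything hangs on one control being inert, and if it mimics the treatment, the effect will shrink however tight my replicates are. The uncoated mesh is my neutral insert. It can take up plenty of cells, probably by adhesion, so I'd divide the electricity by too small a kill and overstate the cost.

The plan needs changing. This hydrophobic coating can nearly erase the loss on rough acrylic, leaving me subtracting a background that the working reactor doesn't have. The evidence is thin, so I'll add triplicate dark runs of both meshes. I'll divide the energy by the coated lit-minus-dark log reduction, corrected only for any lit-minus-dark difference on bare mesh.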